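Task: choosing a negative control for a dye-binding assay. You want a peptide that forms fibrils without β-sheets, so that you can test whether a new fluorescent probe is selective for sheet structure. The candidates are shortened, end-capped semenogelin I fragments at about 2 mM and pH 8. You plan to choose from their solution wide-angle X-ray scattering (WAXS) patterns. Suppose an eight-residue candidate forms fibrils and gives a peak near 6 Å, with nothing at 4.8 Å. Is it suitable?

Likely problem: This candidate probably still contains β-sheets. Fragments of this family about 7–9 residues long can form β-sheet fibrils without an apparent 4.8 Å reflection. If you use one as a negative control, a properly selective probe could bind it and be wrongly rejected.

Check: Assign the structure by infrared before testing the probe.

1. Exchange any trifluoroacetate for chloride, because trifluoroacetate obscures the amide I region.
2. Make one preparation in D₂O and split it for infrared and WAXS on the same day. This matches concentration, acidity, counterion and age.
3. Make sure that aggregates are in the beam for each measurement.
4. Look for a strong, narrow band near 1620 cm⁻¹. It indicates β-sheets even alongside signals at 1640–1660 cm⁻¹. Less extended sheets can absorb at 1630–1635 cm⁻¹ instead.

Action: Let the infrared spectrum decide. Record a fibril-forming candidate with the sheet band as β-sheet fibrils with no detectable 4.8 Å reflection, and strike it from your negative controls.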